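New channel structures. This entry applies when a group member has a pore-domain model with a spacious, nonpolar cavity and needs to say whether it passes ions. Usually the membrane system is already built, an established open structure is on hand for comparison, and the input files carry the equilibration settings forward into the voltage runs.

A quick run can label a closed pore open, because leftover backbone restraints keep its cavity wet.

1. Restrain for about 50 ns only, to let water in.
2. Free the whole protein for at least 200 ns without voltage, until hydration and helix spacing settle, because drying can require helix movement.
3. Measure current in unrestrained replicas, treating the open structure identically to expose artificial collapse.
4. Require much lower hydration and current than that control before recording "non-conducting". This describes the relaxed model, which may differ from the physiological closed state.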